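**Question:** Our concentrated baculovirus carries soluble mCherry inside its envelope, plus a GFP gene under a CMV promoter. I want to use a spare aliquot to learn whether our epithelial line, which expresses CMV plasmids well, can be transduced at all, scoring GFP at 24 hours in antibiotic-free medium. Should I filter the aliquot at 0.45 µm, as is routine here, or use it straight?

**Best answer:** People will warn that a silent promoter could give a false negative, but your plasmids show that CMV works in this line.

More interesting is that you'd be processing a particle with an unattached passenger. Such steps tend to remove whatever is held least firmly, much as separating ribosomal subunits with a magnesium chelator also dislodges some of their proteins. Indeed, filtering concentrated baculovirus can cost much of its protein delivery, probably through envelope damage, while titre drops only marginally.

That misleads you only if your conclusion rests on the passenger. You may well lose mCherry, but you're scoring GFP made from the delivered genome, and a marginal fall in titre won't turn a clear yes into a no.

So filter the aliquot as usual. Apply serial dilutions, spin at 600 × g for 30 minutes, and count green cells the next day.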